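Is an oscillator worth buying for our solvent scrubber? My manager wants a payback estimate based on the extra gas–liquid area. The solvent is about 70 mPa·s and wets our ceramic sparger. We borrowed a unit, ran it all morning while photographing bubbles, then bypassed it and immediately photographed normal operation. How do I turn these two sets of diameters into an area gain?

First remeasure normal operation with a cleaned, dried sparger, before any oscillation reaches it. In liquids like yours, oscillation can leave steady bubbles around 25–45% smaller for half an hour, possibly until drying. Your bypass photographs therefore probably flatter the existing equipment and make payback look too slow. Evidence is sparse, but the new baseline will let you check.

Then repeat the oscillating measurement at matched outlet flow. Calculate each Sauter diameter as Σd³/Σd². At equal gas holdup, area increases by the factor of steady Sauter diameter divided by oscillating Sauter diameter.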